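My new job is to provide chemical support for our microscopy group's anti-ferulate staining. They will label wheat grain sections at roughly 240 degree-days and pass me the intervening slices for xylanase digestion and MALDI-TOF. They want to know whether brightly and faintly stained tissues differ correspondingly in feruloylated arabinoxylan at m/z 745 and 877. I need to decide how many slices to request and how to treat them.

With xylanase alone, I couldn't trust either agreement or disagreement. At this age, in one cultivar if not more, that digest is dominated by acetylated fragments and the feruloylated ones are indistinguishable. The M+2 isotopes of 743 and 875 could even give me a convincing false match to the staining. Including acetylxylan esterase makes the weak feruloylated peaks visible in averaged spectra.

So one slice gets GH11 at 4.6 U/mL and its neighbour gets GH11 plus Orpinomyces CE6. I'll use spares to find how much esterase abolishes the 42 Da series. Only peaks that outlast that series and exceed noise count. If none do, I'll check on ripe grain that my esterase leaves ferulate attached before blaming the antibody.

I expect under about 1% of the nonferuloylated signal, so I'll pool pixels within the bright and faint areas. I'm requesting two 60 µm slices beside each stained one, plus titration spares, and judging the antibody against the slice given both enzymes.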